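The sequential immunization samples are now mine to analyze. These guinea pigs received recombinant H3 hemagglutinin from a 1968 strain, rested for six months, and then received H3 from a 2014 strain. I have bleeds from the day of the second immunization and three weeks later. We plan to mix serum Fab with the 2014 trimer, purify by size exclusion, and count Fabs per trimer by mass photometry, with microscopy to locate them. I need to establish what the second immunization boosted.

Weighing complexes has the same requirement as imaging them, which is that each Fab must hold on by itself through purification. The 2014 protein could have recalled 1968-primed cells through avidity, producing antibodies whose Fabs release it quickly. Without rebinding, survival is exp(−k_off × t), so a dissociation rate of 0.001 per second leaves about a sixth after half an hour. Using only the 2014 trimer could make a real boost look like nothing.

Fortunately, I know exactly what primed these animals. I will prepare four separate complexes per animal, putting each bleed on the 1968 trimer and on the 2014 trimer, with matched delays after the column. The earlier bleed on 1968 is indispensable because priming will already have left antibodies there.

I will compare masses over time within each antigen, image the same preparations, and combine sites that gain occupancy on either. Gains confined to 1968 get a competition assay on paired sera. Purification loss is still an unproven explanation, so if I obtain a matching monoclonal, I will measure its Fab kinetics on both proteins.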